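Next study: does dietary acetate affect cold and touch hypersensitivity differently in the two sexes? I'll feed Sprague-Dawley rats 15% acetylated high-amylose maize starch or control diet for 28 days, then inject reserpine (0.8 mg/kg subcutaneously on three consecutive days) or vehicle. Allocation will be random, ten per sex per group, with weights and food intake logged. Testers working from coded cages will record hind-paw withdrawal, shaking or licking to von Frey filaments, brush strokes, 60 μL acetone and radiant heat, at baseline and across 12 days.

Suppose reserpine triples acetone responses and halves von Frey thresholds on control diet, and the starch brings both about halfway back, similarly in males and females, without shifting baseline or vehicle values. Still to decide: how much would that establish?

Because your endpoints all require movement, it is worth asking whether fewer responses could reflect motor impairment. Reserpine does cause hypokinesia, especially early on. Here, though, it triples acetone responses and lowers withdrawal thresholds, so the rats are clearly able to respond. The starch leaves baseline and vehicle values unchanged, which argues against sedation or weakness from the diet itself. To mimic rescue, it would have to cause a substantial motor deficit only in reserpinised animals, and there is little reason to expect that. Your heat latencies, weights and intake records would help expose such a general deterioration.

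Attribution to acetate is less secure. Acetylated high-amylose starch delivers acetate but is also a fermentable resistant starch, which changes the microbiota and other short-chain fatty acids. If your control contains the same amount of unacetylated high-amylose starch, that is largely covered. If it is ordinary chow or digestible starch, the effect belongs to the supplement as a whole.

The sex comparison also has limited resolution. With ten per sex per group, a partial rescue could differ moderately between males and females without a detectable interaction, so report that interaction with its confidence interval.

Your result would be good evidence that pretreatment with this starch partly reduces reserpine-induced cold and mechanical hypersensitivity in both sexes, without dulling normal sensitivity and with no sign of a large sex difference. A motor artefact is unlikely to overturn that reading. It would not establish identical effects in the two sexes or reversal of existing pain, and naming acetate as the mediator would need the matched starch control, ideally with caecal or plasma acetate measurements.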